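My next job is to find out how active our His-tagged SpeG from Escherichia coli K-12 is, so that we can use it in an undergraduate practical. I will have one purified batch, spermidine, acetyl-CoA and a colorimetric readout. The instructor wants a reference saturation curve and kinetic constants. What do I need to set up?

Most people would add enzyme last at 37 °C. But staphylococcal SpeG looks over a thousandfold more efficient, and less cooperative, with polyamine pre-incubation, detergent, cooling, less enzyme and extra acetyl-CoA combined. Which change counts is unknown, and I can't assume the effect extends to my tagged homolog.

I'll therefore store half with 4 mM spermidine and half without. Both get Triton buffer, about 2.5 nM enzyme, matched final spermidine and 22 °C, with acetyl-CoA added last to 1 mM. After checking linearity, I'll let that comparison decide on pre-incubation and put the full conditions in the handout.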